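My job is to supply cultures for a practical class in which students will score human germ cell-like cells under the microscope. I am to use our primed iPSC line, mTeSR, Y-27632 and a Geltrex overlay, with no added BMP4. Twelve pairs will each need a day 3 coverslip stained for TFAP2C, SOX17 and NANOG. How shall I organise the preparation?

My habit would be to plate one day and treat the next. But this treatment steers cell identity, so habit would be deciding when the cells get their instructions. Timing counts throughout development, and I can't assume that cells settled for a day will answer as freshly plated ones do.

Which way does it go for an overlay? I couldn't have deduced it, and the cause hasn't been worked out. Geltrex at about 2 hours gives germ cell-like cells next to amnion-like cells, while Geltrex at 24 hours gives epiblast-like or amniotic cysts without them. My usual routine would leave the class with handsome cysts and nothing to count.

So I'll book the hood twice on the first day. At 11:00, I'll seed coated coverslips at 30,000 cells/cm² with 10 µM Y-27632. At 13:00, I'll gently switch to 4% Geltrex, mixed into cold mTeSR. I must remember to put 10 µM Y-27632 in that tube too. The ROCK inhibitor comes out only at 11:00 the following morning, when I start replacing the overlay daily.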